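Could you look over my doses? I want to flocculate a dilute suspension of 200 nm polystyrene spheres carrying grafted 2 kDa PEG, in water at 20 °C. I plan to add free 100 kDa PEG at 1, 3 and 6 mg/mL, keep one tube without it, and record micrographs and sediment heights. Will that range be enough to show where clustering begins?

Yes, your range is sensible. Much larger doses come into play when the dissolved PEG is only 2–8 kDa, since such chains appear to need perhaps 40–50 times the mass. Your 2 kDa PEG is attached to the spheres, and the dissolved polymer is 100 kDa, which clusters these particles at a few mg/mL. Hold the tubes at 20 °C and follow them by microscopy and sediment for up to two weeks, because they can equilibrate slowly. Run the four tubes as planned, then add finer steps around the lowest dose that clusters.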